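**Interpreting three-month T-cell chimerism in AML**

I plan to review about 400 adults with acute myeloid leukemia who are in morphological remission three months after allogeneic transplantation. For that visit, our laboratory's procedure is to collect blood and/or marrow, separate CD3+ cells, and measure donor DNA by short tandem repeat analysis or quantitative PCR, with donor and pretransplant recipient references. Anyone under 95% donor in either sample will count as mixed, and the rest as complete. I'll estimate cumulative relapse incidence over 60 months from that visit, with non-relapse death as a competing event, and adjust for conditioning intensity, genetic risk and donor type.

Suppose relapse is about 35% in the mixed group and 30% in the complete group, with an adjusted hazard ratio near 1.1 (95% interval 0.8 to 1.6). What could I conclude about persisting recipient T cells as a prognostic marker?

The assay counts recipient DNA in whatever the CD3 separation retains, so leukemic cells carried over by nonspecific binding or clumping could pass as recipient T cells. However, marrow blasts are below 5% in morphological remission. If roughly a tenth of the separated fraction were unselected cells, blasts would contribute under about 0.5%, far short of the threshold. Such contamination would also tend to strengthen an association with relapse, so it would not explain a weak one.

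Sampling and measurement could blur the groups. Patients tested in both blood and marrow have two chances to count as mixed, and the two assays may disagree near 95%. This should mainly move borderline patients, whereas hiding a strong effect would require extensive misclassification. A blood-only analysis would check it.

The supported conclusion is that mixed T-cell chimerism at three months, defined this way, shows no clear independent association with relapse among patients in remission under this center's care. The five-point crude difference offers little discrimination. The interval argues against a doubling of hazard but allows anything from a 20% reduction to a 60% increase, so a modest association remains possible. The result does not address serial trends or myeloid chimerism.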